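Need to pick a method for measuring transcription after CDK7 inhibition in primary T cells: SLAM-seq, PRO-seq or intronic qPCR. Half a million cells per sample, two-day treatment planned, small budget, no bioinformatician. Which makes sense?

Go with intronic qPCR. It suits your cell numbers and budget, needs no bioinformatics, and approximates ongoing transcription because introns are short-lived. Add an early harvest, though, since by two days you will largely be measuring the consequences of blocked activation, cell cycle arrest and death.

1. Collect vehicle and treated cells at about 2, 6 and 48 hours from at least three donors, keeping activation timing identical. If cells are limited, drop the 6-hour point. Record counts and viability.
2. Include one sample given 1 µM flavopiridol for two hours. Its intronic signal should collapse, confirming that the assay reports transcription.
3. Lyse equal numbers of live cells and add a fixed amount of foreign RNA, such as Drosophila total RNA, to the lysis buffer. CDK7 inhibition can lower transcription globally, so normalising to housekeeping genes or RNA mass can hide the effect.
4. Extract on a micro column and treat thoroughly with DNase. Reverse transcribe equal volumes, roughly 100 to 200 ng for controls, using random hexamers rather than oligo(dT). Resting cells may give you less. No-RT controls should come up at least five cycles later.
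5. Choose six to ten genes, such as MYC, IL2RA and CD69 for activated cells, plus ACTB for comparison. Design 80 to 150 bp amplicons across intron-exon boundaries, with an exonic pair per gene for mature mRNA.
6. Normalise to the spike-in and compare each donor with their own vehicle control.

Take the direction of each effect from the early samples. With drugs that inhibit the related CDK9, inhibition can fade despite fresh drug, and transcripts can rebound even while it holds. This may not apply to CDK7 in T cells, but if you can spare wells, check by blotting for polymerase II phospho-Ser5 against total polymerase II at 2 and 48 hours.

Test the primers on genomic DNA before spending T cell RNA. Also bear in mind that slower splicing can raise intronic signal, so confirm key results with a second intron.

SLAM-seq is better if you need a genome-wide answer and can outsource the analysis. Use a roughly one-hour 4sU pulse at harvest, after piloting incorporation and toxicity. PRO-seq is best for polymerase pausing, but standard protocols want millions of cells and considerable expertise, so I would skip it here.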